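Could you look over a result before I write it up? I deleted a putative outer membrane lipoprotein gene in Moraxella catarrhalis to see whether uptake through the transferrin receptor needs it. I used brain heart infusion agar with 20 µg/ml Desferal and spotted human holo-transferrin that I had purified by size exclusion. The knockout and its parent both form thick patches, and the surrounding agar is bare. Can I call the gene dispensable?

Patches like yours can arise by two routes. Cells can extract iron through TbpA, or they can grow without it, probably by capturing iron that escapes from transferrin. That release is inferred rather than measured, but size-exclusion purification does not prevent the growth. Bare agar shows only that the medium alone cannot feed the cells, so your knockout could have lost receptor function and still look normal.

Hold the claim and run the parent and a tbpA-null strain at 10, 20, 30, 40 and 50 µg/ml Desferal. Spread 100 µl of log-phase culture at OD600 0.05, then spot 5 µl of 50 mg/ml holo-transferrin, with buffer and bovine transferrin controls. Keep only concentrations where the null fails and the parent thrives. Calibrate lactoferrin separately with an lbpA-null strain.

Retest your knockout beside these controls at both ends of each range. Normal growth throughout supports calling the gene dispensable. Failure only at the top, or impairment on both proteins, suggests an indirect role, which you should check with double mutants and complementation.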